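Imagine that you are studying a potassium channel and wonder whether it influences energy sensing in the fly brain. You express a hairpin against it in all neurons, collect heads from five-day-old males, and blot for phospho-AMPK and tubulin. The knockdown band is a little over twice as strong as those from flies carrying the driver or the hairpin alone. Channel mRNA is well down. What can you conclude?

Notice that only one lane comes from flies actively making a hairpin. That alone can push head phospho-AMPK up two- or threefold, even with nothing to silence. So you cannot yet credit the channel. The mRNA result only confirms knockdown, and another channel hairpin could repeat the artifact.

Give your reference flies a hairpin too. Use the same driver with one against GFP, matched in background, vector, hairpin type and insertion site. Include two or three against unrelated genes, and keep your old controls. Raise them together and run them side by side, probing total AMPK as well.

Now take two ratios. GFP over driver-only tells you what hairpin expression does. Channel over GFP tells you what losing the channel adds, and that is the one you test and report with a confidence interval. If it stands clear of the control hairpins, confirm with a mutant. Otherwise, you still do not know.

This effect has not been widely replicated, which is another reason to measure that first ratio yourselves.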